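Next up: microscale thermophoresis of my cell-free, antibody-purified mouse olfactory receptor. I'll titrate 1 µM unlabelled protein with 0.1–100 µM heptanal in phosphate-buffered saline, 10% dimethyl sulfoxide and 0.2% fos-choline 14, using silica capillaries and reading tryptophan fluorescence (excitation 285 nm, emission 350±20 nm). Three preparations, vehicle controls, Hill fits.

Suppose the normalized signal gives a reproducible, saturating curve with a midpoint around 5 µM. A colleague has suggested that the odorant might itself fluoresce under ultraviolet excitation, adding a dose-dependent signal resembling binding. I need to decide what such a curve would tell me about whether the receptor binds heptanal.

Heptanal has only a weak carbonyl absorption near 285 nm, roughly 20 M⁻¹ cm⁻¹, against roughly 50,000 for a receptor. Even at 100 µM it absorbs only a few percent as much light as your protein, and its fluorescence yield is roughly a hundredfold lower. Its contribution should be below about 0.1%, and would rise linearly, whereas your curve saturates.

Could it be changing the detergent instead? You have about 5 mM fos-choline 14, or roughly 50 µM micelles. At the midpoint, that means at most one heptanal per ten micelles, far too little to saturate them. Nonspecific Schiff-base formation with lysines is likewise generally too weak to plateau at these concentrations.

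Free heptanal will be lower than the amount added, however. The receptor takes up at most 0.5 µM at the midpoint, micelles may hold very roughly a third, and some can evaporate, so prepare dilutions fresh and seal the capillaries.

Your curve would be good evidence that the receptor binds heptanal, with an apparent half-maximal concentration near 5 µM in this buffer. Odorant fluorescence is not a credible explanation. Avoid calling the midpoint an intrinsic dissociation constant; a flat titration with denatured receptor would further tie binding to the folded protein.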